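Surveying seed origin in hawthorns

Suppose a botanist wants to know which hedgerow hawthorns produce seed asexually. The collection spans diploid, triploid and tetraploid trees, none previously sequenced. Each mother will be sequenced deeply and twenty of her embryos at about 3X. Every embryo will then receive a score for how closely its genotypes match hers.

A clone cannot be expected to match its mother better than her own DNA does under the same treatment. In some tetraploid apples, shallow sequencing makes that self-match so poor that clones appear outcrossed. In hawthorn this is a risk to check.

Process two 3X replicates of every mother with her embryos, and score them identically. Where they agree with the other trees' replicates, retain a common cutoff. Where both remain low after checks of identity, mapping and calling, calibrate that family separately. Because a relaxed threshold can also misclassify, report that family only after confirmation by cytometry or deeper genotyping.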